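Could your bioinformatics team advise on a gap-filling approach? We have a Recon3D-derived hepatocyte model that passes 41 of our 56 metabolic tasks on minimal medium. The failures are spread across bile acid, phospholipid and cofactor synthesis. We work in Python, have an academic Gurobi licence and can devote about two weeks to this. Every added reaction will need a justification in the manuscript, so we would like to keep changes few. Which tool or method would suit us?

I'd use task-by-task MILP gap-filling in COBRApy with Gurobi, drawing candidates only from your parent Recon3D. It finds the fewest additions for each task, keeps identifiers consistent and should fit comfortably into two weeks.

Spend the first two days running the 15 failed tasks on the parent model with identical bounds and sinks closed. Those that pass there point to reactions lost in extraction. Those that also fail usually have a problem with identifiers, compartments, inputs or permitted by-products. Check the medium especially, since human cells need riboflavin for FAD and pantothenate for CoA, and phospholipid tasks may assume choline or essential fatty acids. Several failures may disappear without additions.

If phospholipids still fail, test whether the parent can make Rtotal-CoA. Version 3.01 cannot synthesise its generic acyl groups, a gap hidden by a default triglyceride sink, so patch both models before gap-filling. Add a reversible cytosolic reaction converting one each of stearoyl-, palmitoyl-, oleoyl- and octadecadienoyl-CoA into 4 Rtotal-CoA, and two more interconverting that with Rtotal2-CoA and Rtotal3-CoA. Report the equal proportions as an assumption, and check each donor is producible, since cells cannot synthesise the linoleate isomer.

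For each remaining task, apply its bounds, set a demand for its product as the objective and use cobra.flux_analysis.gapfilling.GapFiller. Turn off automatic demand and exchange additions, and set lower_bound to the required task flux. Reasonable starting penalties are 1 for reactions with liver expression, 10 for weakly supported ones and 100 for those without evidence. Request about five iterations to see alternatives, and favour reactions that rescue several tasks. If solutions fail validation, tighten integer_threshold and Gurobi's integrality tolerance to 1e-9, since flux can leak through nominally excluded reactions.

Keep the second week for curation. For bile acids, look closely at transport between the ER, mitochondria and peroxisomes, because transporters without gene rules are easily lost. Remove each addition in turn to confirm it is needed, rerun all 56 tasks and check that the model cannot make ATP or carbon with uptakes closed. Record each reaction's gene, liver evidence and rescued task for the supplement.

If the MILP is slow, minimise weighted flux through the candidates as a linear programme and prune afterwards. Re-extracting with ftINIT, which enforces tasks, is better if you need dozens of additions, but it means using MATLAB. For other gaps in Recon3D itself, curate from Human-GEM or Rhea, and report any task without a defensible fix as a limitation.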